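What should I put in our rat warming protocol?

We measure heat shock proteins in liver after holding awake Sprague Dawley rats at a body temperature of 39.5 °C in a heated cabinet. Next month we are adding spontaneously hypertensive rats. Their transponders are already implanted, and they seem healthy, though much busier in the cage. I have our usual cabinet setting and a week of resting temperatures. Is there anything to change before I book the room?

You are changing strain, and your cabinet setting was worked out for Sprague Dawleys. An awake animal settles some degrees above the surrounding air, and that margin can vary severalfold. Among mice, C57BL/6J needs 38.5 °C air to hold 39.5 °C, whereas C58/J needs just 33.5 °C and passes 40 °C at the higher setting. Knocking off one degree may therefore still overheat your rats. Your resting readings cannot reassure you either, since C58/J is the cooler mouse at rest.

Pilot two or three rats, starting at least five degrees below your usual setting. Scan every five minutes until they stabilize, then at least every twenty. Add 0.5–1 °C only when they have levelled off below target, and turn the cabinet down if the hottest nears 40 °C. Agree a removal rule with your veterinarian, such as 40.5 °C or any distress. Keep the setting that holds every rat in range for a whole session.

Those mouse figures rest on limited evidence and cannot supply a rat setting. Your pilot will show whether your strains differ.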